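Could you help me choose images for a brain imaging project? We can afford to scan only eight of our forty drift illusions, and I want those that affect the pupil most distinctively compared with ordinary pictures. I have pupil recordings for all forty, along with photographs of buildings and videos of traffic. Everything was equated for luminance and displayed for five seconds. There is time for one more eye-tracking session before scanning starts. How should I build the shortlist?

Most people would remove the first second or two as light reflex and rank the images by the dilation that remains. That could eliminate your best candidates. Responses to luminance-matched categories can part within half a second, and illusions can cause a constriction that is already recovering at around one second. Scored late, a distinctive image may resemble a building.

1. Rebuild the scores first, since the entire shortlist rests on them. Average diameter minus prestimulus baseline across all five seconds for every stimulus. Within each participant, subtract the photograph average from each illusion's score.
2. Leave in the initial stretch common to all categories, as it costs little. Should you prefer to trim it, locate the point of separation in pilot recordings. About 350 ms is a starting guess.
3. Estimate b in diameter = a + b × time at roughly 400-650 ms, and compare illusions with photographs person by person. Put this beside the main score in your ranking, because a falling slope exposes a dip that the mean conceals.
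4. Before ranking, specify secondary averages for 0-2 s and 2-5 s, since five seconds dilutes a brief event. Show each candidate's entire trace, and report whether omitting the first second changes the chosen eight. Check whether flat stretches lie near 8 mm, where dilation runs out of room.
5. Use the spare session to show each candidate and a motionless-looking partner with similar luminance, colour and shapes. Match contrast and spatial frequency where possible, or you may simply be selecting your highest-contrast images.
6. Finish that session with motion ratings of each image. For a given image, compare viewers who saw drift with viewers who did not, and confirm similar fixation stability.

Verify the timings on your equipment, as they have limited support and brighter onsets can prolong the reflex. The link to perception is also tentative, so describe the shortlist as perceptually driven only if steps 5 and 6 bear that out.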